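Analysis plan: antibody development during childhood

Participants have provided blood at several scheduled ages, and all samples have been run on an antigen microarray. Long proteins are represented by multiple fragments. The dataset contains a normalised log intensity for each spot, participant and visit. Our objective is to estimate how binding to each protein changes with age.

We will first correlate fragment pairs across visits within each participant, averaging over pairs and participants for each protein. Bright proteins correlating no better than background proteins will be plotted by fragment. Where a dominant fragment stays flat while others change, the score will be the mean of all fragment log intensities, dominant fragment included, using a fixed set throughout. The maximum would conceal such change, even with the same fragment ranking first at every age. Because this pattern has been documented only narrowly, we will verify it protein by protein.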